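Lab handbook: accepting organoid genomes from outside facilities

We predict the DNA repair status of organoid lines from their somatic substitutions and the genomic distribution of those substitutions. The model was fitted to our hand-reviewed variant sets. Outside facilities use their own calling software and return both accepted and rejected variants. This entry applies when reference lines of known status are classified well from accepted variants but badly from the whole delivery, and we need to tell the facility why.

Begin by searching for one recurrent false substitution. Reporting that the delivery is generally noisy gives the facility little to fix, and overlooks the chance that a single error accounts for most of the failure.

1. **Fix the comparison.** Lock the model, reserve several reference lines, and score the others on all variants and on accepted variants. Average over seeds if inputs are subsampled, so that chance is not mistaken for recovery.
2. **Rank the excesses.** Compare rejected, accepted and training variants across the 96 trinucleotide classes, within each repair status. Repair defects create real peaks, so the best suspects are those enriched among rejects regardless of status.
3. **Read the neighbouring bases.** Check leading classes for mononucleotide tracts and other shared surroundings, which a three-base window conceals.
4. **Subtract one suspect and nothing else.** This is the essential step, because abundance alone does not establish harm. Use rejection flags together with context, since repair-deficient lines can have real mutations in repeats.
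5. **Quantify the effect.** Rescore and compute (accuracy after subtraction − accuracy on all variants) / (accuracy on accepted variants − accuracy on all variants). Values near 0.8 are possible, probably because one subtraction corrects both spectrum and positional profile and stops false calls from swamping true ones.
6. **Challenge the result.** In the reserved lines, compare this subtraction with taking out as many rejects of other classes. This separates a specific effect from the benefit of fewer errors. If there is no clear leader, subtract suspects successively.
7. **Report from fully filtered data.** The lesser errors still reduce accuracy, and switching model type is no dependable cure. Log any deficit that survives filtering as a possible caller or biological difference.

The 0.8 guide rests on slender evidence from tumour typing. Establish the artefact and its share afresh for each facility, particularly for exomes or a new instrument.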